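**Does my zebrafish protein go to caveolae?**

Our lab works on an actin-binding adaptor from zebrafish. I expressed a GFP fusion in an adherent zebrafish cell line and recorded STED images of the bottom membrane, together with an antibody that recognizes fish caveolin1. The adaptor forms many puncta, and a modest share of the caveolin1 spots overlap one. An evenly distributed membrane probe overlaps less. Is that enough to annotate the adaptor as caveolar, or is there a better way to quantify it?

**Best answer**

You first need to see where clathrin is in the same membrane. In mammalian cells, caveolae frequently sit against clathrin coats, and you should check for this in fish cells. At 40–60 nm resolution, a protein on the coat's rim spills onto the caveola next door. It can reach around 20% overlap, and so can a real partner of a caveolar subset. Neither your even probe nor scrambled coordinates reproduces that arrangement.

1. Remove cytosolic and vesicular signal by unroofing. With cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, squirt on 2% paraformaldehyde through a 19-gauge needle. Postfix in 4%.
2. **Stain all three targets together.** Use Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488, checking that the antibodies recognize the fish proteins. Deplete Alexa488 at 592 nm and the others at 775 nm.
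3. Calibrate with sister samples expressing tagged cavin1, which is caveolar, or dynamin2, which associates with clathrin.
4. Count the fraction of caveolin1 spots with above-background adaptor within about 75 nm of the center. Check clathrin structures and their rims too.
5. **Repeat the count separately for caveolae near and far from clathrin.** Begin with a boundary 100–150 nm from the clathrin edge. This safeguard has not been validated, so see whether moving the boundary changes your answer.
6. Average about 100 aligned caveolae and compare the adaptor's radial profile with caveolin1. Look at single spots as well, since averaging weakens a subset's signal.
7. Annotate the adaptor as caveolar only if it tracks caveolae, remains away from clathrin, and beats both chance and dynamin2.

Verify with an antibody to the native adaptor, and take doubtful cases to correlative platinum replica electron microscopy. A negative result could still hide brief, sparse, or easily washed-away binding.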